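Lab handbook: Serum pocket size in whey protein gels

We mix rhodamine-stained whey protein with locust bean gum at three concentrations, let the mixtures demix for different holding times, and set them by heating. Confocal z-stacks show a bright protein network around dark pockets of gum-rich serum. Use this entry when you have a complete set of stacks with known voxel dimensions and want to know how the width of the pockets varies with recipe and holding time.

Protein droplets trapped inside a pocket must count as part of that pocket. Otherwise a distance transform, which measures to the nearest bright voxel, takes them for walls. One central speck can halve the largest inscribed diameter. Adjusting the threshold will not help, because the speck really is protein.

1. **Look inside the pockets at all depths in every recipe.** Concentrate on long holds. Coarsening may trap droplets at only one gum concentration, creating a false recipe effect. If there are none, no correction is needed.
2. **Compensate for dimming with depth, then segment.** Save this mask, since it holds the true phase fractions.
3. **Label connected protein components in 3D.** Find those wholly surrounded by serum, and judge any touching the stack edge by eye. Never fill holes in individual slices, where real strands also look detached.
4. **Reassign confirmed droplets to serum in a duplicate mask.** This removes the false walls and is the step that matters most. Note the volume fraction moved.
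5. **Calculate diameters in micrometres from both masks, identically for all gels.** Name your statistic, because mean local thickness is a volume-weighted mean, while twice the maximum distance is the largest inscribed diameter. Droplets lower both.
6. **Measure pockets by hand from wall to wall, passing over droplets.** Filling rests on geometry and has little experimental support, so it needs this check. Include droplet-free gels to expose any offset between methods. Where droplets merge with walls, report the hand values and label them.
7. **Check pocket width against stack depth.** A truncated pocket cannot be sized in 3D, so image deeper or use in-plane widths for every gel.

Finally, plot diameter against holding time for each recipe. A lag that vanishes after filling came from droplets and should not be reported as narrower pockets.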